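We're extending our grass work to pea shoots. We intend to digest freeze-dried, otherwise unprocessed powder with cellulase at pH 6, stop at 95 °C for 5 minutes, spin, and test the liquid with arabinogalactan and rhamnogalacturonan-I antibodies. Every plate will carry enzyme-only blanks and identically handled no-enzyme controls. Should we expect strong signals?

Most people would ask about glycans contaminating the cellulase, but your blanks will reveal those. What catches my eye is that a step aimed at one protein heats everything else too. Anything fragile can be lost along with the target, leaving a sample that looks normal.

Food microbiologists meet this when they digest the milk protein lactoferrin with pepsin. Stopping the enzyme with heat can greatly weaken the digest's antibacterial action, possibly because active fragments unfold or clump.

Your vulnerable components may be the very glycans you want, so I suspect that you'll get low readings and conclude that peas release less than they do. In un-pretreated grasses, your heat stop can take away much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably by bringing down proteins that carry them. That evidence is thin, and it doesn't establish what happens in peas.

Settle it with replicate no-enzyme incubations, heating half before clarification and chilling the rest. Read both across the same dilutions. If heat is harmful, the heated curves should lie lower. Until you know, end your digests with 5 minutes on ice, clarify at 4,000 × g for 15 minutes at 4 °C, filter, and snap-freeze single-use portions. Go back to heating only for antibodies whose two curves agree.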